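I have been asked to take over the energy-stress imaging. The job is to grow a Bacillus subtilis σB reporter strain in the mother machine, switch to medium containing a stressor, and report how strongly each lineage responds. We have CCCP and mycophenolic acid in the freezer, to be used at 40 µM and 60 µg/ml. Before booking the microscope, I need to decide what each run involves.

I can't give these drugs the same slot. CCCP gets halfway in roughly 20 minutes and then peaks and fades, while mycophenolic acid takes roughly 190 and stays up. An hour's movie would make it look inactive. Those figures come from one rig, so I'll first film mycophenolic acid for at least ten hours. I'll score where the average rise holds above 90% of its maximum, probably 6–8 hours after the drug reaches the cells, averaging four to six frames and subtracting each lineage's baseline. For CCCP, I'll catch the early peak.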